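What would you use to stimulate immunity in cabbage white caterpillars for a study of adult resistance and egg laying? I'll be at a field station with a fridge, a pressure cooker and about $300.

I'd inject heat-killed Micrococcus luteus, bought as the freeze-dried cells sold for lysozyme assays (often labelled M. lysodeikticus). It's cheap, needs no culturing and travels well.

Suspend it at 1 mg/mL in saline, pressure cook small, loosely capped vials at 15 psi for 20 minutes, then seal and refrigerate them. Weigh the powder before you leave, and use a fresh, well-shaken vial daily. The cells, saline and a 10 µL syringe with a fine needle should fit your budget.

Chill early final instars for about ten minutes, swab with 70% ethanol and inject 2 µL at the base of a proleg, keeping the needle shallow to miss the gut. Split each family among bacteria, saline and handling-only groups, since wounding itself stimulates immunity. First try 0.5, 1 and 5 mg/mL on ten larvae each, and take the highest dose that leaves pupation near control levels.

If injection proves awkward, prick with a fine pin dipped in a thick suspension, accepting a less consistent dose. A 2 mm nylon filament implant is better if your interest is parasitoid resistance. It's also worth trying if adult resistance doesn't change, since killed cells may be broken down before adulthood while nylon persists, though whether that matters in butterflies is uncertain.

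Rear from eggs, because wild caterpillars often carry Cotesia, and weigh the pupae, because size affects fecundity. Use separate females for egg counts and resistance tests so that the adult challenge doesn't alter laying.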